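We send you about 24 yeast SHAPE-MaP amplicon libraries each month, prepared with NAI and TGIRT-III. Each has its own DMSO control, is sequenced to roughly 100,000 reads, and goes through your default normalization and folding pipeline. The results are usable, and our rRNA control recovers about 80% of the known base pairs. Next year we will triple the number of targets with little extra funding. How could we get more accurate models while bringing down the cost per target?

The likeliest accuracy gains are checking adenine signal and trying SuperScript II in manganese buffer, while the savings come from pooling.

1. NAI with TGIRT-III can make unpaired As look paired. If exposed rRNA As are weak but exceed paired ones, normalize each base separately. If indistinguishable, omit adenine constraints. Keep either change only if the rRNA model improves.
2. Compare both enzymes on your rRNA control and two familiar targets. Also test 2A3, which generally gives better signal than NAI in cells.
3. Refit the folding slope and intercept for the winning combination, and check them on another known structure. Expect modest gains, as 80% is respectable.
4. Amplify many targets from one treated culture and one DMSO culture, pooling nonoverlapping amplicons before indexing. Each target keeps its background control with far fewer libraries.
5. Subsample existing data to 10,000 to 20,000 reads per amplicon, and adopt that depth if models hold and coverage exceeds 5,000 per position.

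Spend some of the savings on a second biological replicate.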